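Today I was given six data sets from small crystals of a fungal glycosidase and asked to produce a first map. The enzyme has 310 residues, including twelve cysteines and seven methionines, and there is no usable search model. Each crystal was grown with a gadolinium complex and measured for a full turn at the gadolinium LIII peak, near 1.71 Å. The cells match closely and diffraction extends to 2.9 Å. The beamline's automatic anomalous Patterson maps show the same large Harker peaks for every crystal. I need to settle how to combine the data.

A hurried merge can wrongly suggest that crystals have no anomalous signal. That happens when phasing depends on sulfur alone, because differences of about 1% are small enough for residual scaling errors to swamp. For such data I would put everything through phenix.scale_and_merge before judging any crystal.

These crystals, though, contain gadolinium and were measured at its absorption peak. Its f″ there is tens of electrons, whereas sulfur contributes less than one. The repeated Harker peaks tell me that it is bound at ordered sites and that its signal already survives routine processing of a single crystal. I have no buried signal to recover, and no reason to chase a multiplicity of several hundred.

I will therefore work as usual. I will check the indexing with POINTLESS, scale the six sets in AIMLESS with Friedel mates separate, and trim any badly damaged frames. SHELXC will guide the resolution cutoff, and SHELXD will search for the gadolinium sites. I will check those against the Patterson peaks, try both hands in density modification and build into the interpretable map.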